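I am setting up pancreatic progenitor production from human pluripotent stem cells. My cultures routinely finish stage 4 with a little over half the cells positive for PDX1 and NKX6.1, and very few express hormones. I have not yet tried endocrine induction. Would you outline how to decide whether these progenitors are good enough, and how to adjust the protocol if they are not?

First check whether your media include a BMP inhibitor. Without one, PDX1+/NKX6.1+ cells can themselves express intestinal genes, and a culture like yours may produce almost no C-peptide. Examining the PDX1-negative fraction will miss this. Scarce hormone-positive cells offer no assurance, as productive cultures can have more of them.

1. At the close of stage 4, label one sample for PDX1, NKX6.1 and CDX2 together. Include definitive endoderm as a negative control.
2. Display CDX2 against NKX6.1 and calculate the key quantity: CDX2+ share = PDX1+/NKX6.1+/CDX2+ cells ÷ all PDX1+/NKX6.1+ cells. Total CDX2 is no substitute, because useful cultures may express it outside the NKX6.1+ population.
3. Prefer batches rich in progenitors that mostly lack CDX2. No threshold has been validated, so derive one per line by tracking the share against final C-peptide+/NKX6.1+ yield.
4. Where the share is high, start with 50 ng/mL Noggin during all of stages 2, 3 and 4. Require this or any alternative both to reduce CDX2 and to retain PDX1/NKX6.1. Shorter courses tend to miss one goal, and Noggin in stage 2 can reduce progenitor formation, so check every line.
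5. Run each candidate and your unchanged protocol through the same endocrine induction. NEUROD1 and NKX2.2 give an early indication at about three days. Confirm with C-peptide/NKX6.1.
6. Adopt a change only if endocrine output improves. For example, 100 nM LDN193189 in stage 2 alone can match sustained Noggin on stage 4 markers yet bring no endocrine gain. Whether compound or timing explains this is unknown.

The Noggin rescue rests on narrow evidence, which makes your side-by-side control essential. CDX2 is a warning sign with no proven causal role, and its presence in normal fetal progenitors is debated. Poor responders might also do better with different induction cues. Expect immature beta-like cells, and do not infer performance after transplantation from these checks.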